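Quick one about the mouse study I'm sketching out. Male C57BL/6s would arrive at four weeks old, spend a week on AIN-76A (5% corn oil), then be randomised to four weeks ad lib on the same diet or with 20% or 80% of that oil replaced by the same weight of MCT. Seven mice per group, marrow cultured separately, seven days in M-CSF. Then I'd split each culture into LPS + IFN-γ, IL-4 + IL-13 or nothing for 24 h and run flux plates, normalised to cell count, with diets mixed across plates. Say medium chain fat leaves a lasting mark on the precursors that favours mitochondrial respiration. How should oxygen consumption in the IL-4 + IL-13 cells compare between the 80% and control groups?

IL-4 + IL-13 pushes macrophages towards oxidative metabolism, so these cells should be well placed to show an inherited bias towards respiration. LPS + IFN-γ cells, by contrast, make nitric oxide that suppresses their mitochondria and could mask it. Seven days in M-CSF will largely dilute out any dietary lipid carried over with the marrow, but the lasting mark you're proposing would be passed on to the macrophages.

With ad lib feeding, I did wonder whether you'd end up comparing energy intake as much as fat type. However, replacing 80% of a 5% oil component changes only 4 g per 100 g of diet. MCT supplies roughly 8.3 kcal/g against 9 for corn oil, so you lose about 3 kcal out of roughly 380, which is under 1%. Mice readily adjust their intake over a gap that small, and this much MCT is unlikely to shift appetite or growth enough in four weeks to reprogramme the marrow.

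Normalising to cell count handles differences in yield, mixing diets across plates keeps plate effects out of the comparison, and separate cultures give you seven independent values per group.

On your hypothesis, then, oxygen consumption per cell after IL-4 + IL-13 should be higher in the 80% MCT group than in controls. I'd expect that in basal respiration and probably more clearly in maximal respiration, with the 20% group in between if the effect scales with dose.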